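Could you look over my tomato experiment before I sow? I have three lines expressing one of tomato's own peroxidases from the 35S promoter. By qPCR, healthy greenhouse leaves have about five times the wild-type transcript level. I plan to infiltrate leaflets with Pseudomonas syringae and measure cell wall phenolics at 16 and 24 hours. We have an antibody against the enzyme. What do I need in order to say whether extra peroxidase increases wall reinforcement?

You need to show that the infected leaflets contain extra peroxidase at 16 and 24 hours. Native gene induction could erase your fivefold transcript lead, and 35S output itself may drop, persist or climb. Labs get different results and nobody knows why, so test your lines directly.

1. Grow wild type alongside all three lines. Take untreated samples, then mock and infected samples at both times.
2. Split each infiltrated leaflet between phenolics, RNA and protein.
3. Run qPCR and immunoblots that detect native and transgenic products together. Use references you have confirmed are stable during infection, and avoid 35S reporters as standards.
4. Divide each line's infected level by its mock level to see how much expression it retains.
5. Divide its infected level by the infected wild-type level. This is the overexpression figure on which your claim depends.

If the protein excess persists, you can interpret the phenolics at that time as planned. If it disappears, unchanged phenolics could simply mean that there was too little extra enzyme to test your idea.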